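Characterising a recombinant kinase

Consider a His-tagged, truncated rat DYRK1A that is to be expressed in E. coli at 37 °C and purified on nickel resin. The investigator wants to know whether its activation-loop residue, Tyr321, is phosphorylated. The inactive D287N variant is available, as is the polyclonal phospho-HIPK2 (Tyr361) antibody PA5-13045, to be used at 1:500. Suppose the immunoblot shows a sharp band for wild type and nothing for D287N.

Such a result should be reported as tyrosine autophosphorylation. DYRK1A does phosphorylate its own Tyr321, but under these conditions the antibody also detects Y321F, in which a phenylalanine that cannot accept phosphate replaces the target. Other autophosphorylated tyrosines are probably responsible. D287N gives no warning, because it lacks autophosphorylation at every site and would be blank whichever one the antibody bound.

Before assigning a residue, express wild type, D287N and Y321F in the same system and blot equal amounts side by side. If Y321F gives more signal than D287N, treat the antibody as not site-specific. If the signal is lost, that favours specificity only when the mutant still autophosphorylates elsewhere, since altering the activation loop can itself weaken the enzyme.

Do not subtract the Y321F band from the wild-type band. The mutation might redirect phosphorylation, so the mutant does not tell you the off-site share in wild type. Keep the antibody as a test of whether the kinase folded into an active form, and label the panel without a residue number.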